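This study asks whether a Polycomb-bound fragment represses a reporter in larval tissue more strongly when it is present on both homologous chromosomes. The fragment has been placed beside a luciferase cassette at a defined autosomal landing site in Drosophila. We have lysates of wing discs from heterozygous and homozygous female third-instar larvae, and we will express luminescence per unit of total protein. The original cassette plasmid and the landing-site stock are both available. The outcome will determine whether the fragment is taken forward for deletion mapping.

We will measure the two-copy baseline before interpreting the fragment line. With the eye reporter mini-white, homozygotes can greatly exceed twice the heterozygous signal at some sites, allowing silencing to pass for normal dosage. That excess might reflect pigment nonlinearity, so whether luciferase shares it must be checked.

The fragment-free cassette will be integrated at the same site. Fresh lysates from all four genotypes will be assayed together, matched for stage and sex, within the linear detection range.

The primary outcome, calculated from background-subtracted values, will be:

S = (fragment heterozygote / fragment homozygote) / (cassette-only heterozygote / cassette-only homozygote)

Its confidence interval will incorporate biological variation in all four groups. An interval wholly above 1 will support pairing-sensitive silencing, even if the fragment line doubles. A narrow interval around 1 will indicate little or none. If the control cannot be obtained, the outcome will be recorded as undetermined.

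We will also present the four means and both cassette-only/fragment ratios. A negative result will prompt testing at other sites, each separately controlled, before the fragment is abandoned.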